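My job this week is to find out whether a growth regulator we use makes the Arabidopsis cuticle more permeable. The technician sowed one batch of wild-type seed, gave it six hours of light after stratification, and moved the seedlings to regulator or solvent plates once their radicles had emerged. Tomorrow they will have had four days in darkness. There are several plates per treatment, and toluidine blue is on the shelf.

The standard test is to stain etiolated seedlings, and its weakness is that it cannot date a defect. A mutant may seal properly as an embryo and leak only later, possibly because rapid elongation strains its cuticle. When the claim concerns seed development, I would need to dissect and stain embryos that are fully expanded but still immature, well past the mid torpedo stage when wild type starts keeping dye out.

Here, though, all the seeds came from one batch, and treatment started after radicle emergence. Both groups had the same embryonic history. Any effect of the regulator must have arisen after germination, so seedlings are exactly the material I want, and dissecting embryos would add nothing.

Tomorrow I'll cover each plate with 0.05% (w/v) toluidine blue plus 0.4% (v/v) Tween 20, wait one minute, and rinse gently. I'll photograph both treatments alike and note the proportion stained and the extent of staining on each plate. If treated seedlings are consistently bluer, I'll report that the regulator increases seedling permeability to this dye.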